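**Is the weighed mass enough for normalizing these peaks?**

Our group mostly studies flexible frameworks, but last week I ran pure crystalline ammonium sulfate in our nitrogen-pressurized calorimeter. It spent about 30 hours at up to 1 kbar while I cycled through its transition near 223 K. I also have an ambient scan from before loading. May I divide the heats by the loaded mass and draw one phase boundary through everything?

Yes, you may. Earlier measurements become unreliable when the pressure gas can get into a flexible framework's pores. Hours of exposure can then move the transition for good and leave much of the mass inactive, so the recovered powder needs its own characterization. Ammonium sulfate is a dense ionic salt with no pores for nitrogen to enter. The gas simply transmits pressure.

Subtract the baseline and integrate the heat flow divided by temperature over time, using consistent limits across the transition. Divide by the weighed mass to obtain the specific entropy change. Say whether you included the broad low-temperature tail or only the sharp peak.

Next, fit transition temperature against pressure, with heating and cooling treated separately, and include the ambient scan you made before loading. As a routine check, compare the slope with dT/dp = Δv/ΔS, using the specific volume jump and the entropy change of the sharp, first-order part. You already have all the calorimetry you need.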